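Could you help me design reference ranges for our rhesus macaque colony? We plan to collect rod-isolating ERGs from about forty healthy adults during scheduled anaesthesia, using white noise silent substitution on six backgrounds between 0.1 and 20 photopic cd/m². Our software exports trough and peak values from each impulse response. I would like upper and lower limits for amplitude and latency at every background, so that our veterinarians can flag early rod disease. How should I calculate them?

Start by establishing which backgrounds give a rod-shaped response, as that matters more than the choice of interval formula. In human L-opsin mice, nominal rod responses at about 2.5 to 10 cd/m² look like cone responses with the sign reversed, which may reflect an inverting interaction between the rod and cone pathways. If something similar occurs in your macaques, the exported values could define a normal range that says little about rod health. The picture is inconsistent between laboratories, and I would not carry mouse thresholds over to a primate, so test it directly.

1. In your first few animals, obtain duplicate rod-isolating and cone-isolating recordings at 0.1 and 20 cd/m². Give the two stimuli identical mean luminance and chromaticity, and record on the unmodulated backgrounds too.

2. Cross-correlate each run with the excitation of the pigment it targets, leaving the sign untouched. Process the unmodulated runs in the same way and superimpose them as your noise estimate.

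3. Look for the rod pattern of trough, peak and second trough, with the first two delayed relative to the cone's. Be wary of a leading peak.

4. If you see reversal, step through the other backgrounds to find where it sets in. I would then try a polarity screen ahead of the export, correlating each trace with that animal's dimmest rod response and its negated cone response at the same background. Use r, because r² conceals the flip.

5. Collect duplicates at every level in the main series. Decide detectability from agreement between impulse responses and their size against noise, even when the raw records look empty.

6. Calculate limits from the reproducible, normally shaped responses, with one value per animal. For roughly Gaussian data, transformed if necessary, use the mean ± 1.96 standard deviations, with confidence intervals on each limit.

My preference, among several reasonable options, is to display reproducible inversions in a purely descriptive appendix. Label backgrounds at noise as undetectable, and give your veterinarians rod limits only for those that retain the rod waveform.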